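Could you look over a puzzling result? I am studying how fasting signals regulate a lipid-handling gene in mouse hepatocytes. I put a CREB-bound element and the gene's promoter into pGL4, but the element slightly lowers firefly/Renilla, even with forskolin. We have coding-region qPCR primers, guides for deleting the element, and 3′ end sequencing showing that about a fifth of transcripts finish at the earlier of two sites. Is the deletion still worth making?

Readings like yours arise from two steps, making a transcript and finishing its 3′ end. The SV40 polyadenylation site in pGL4 finishes almost everything, whereas your earlier site looks weak. Any help the element gives that site would be invisible in your vector. Few enhancers have been shown to work this way, so check yours as follows.

1. Copy both plasmids, exchanging the entire SV40 site for roughly 100 base pairs around the earlier site, including its upstream and downstream elements.
2. Transfect all four at equal molarity and calculate the element's fold effect in each backbone. The SV40 fold estimates transcription, and the native-site fold gives net output. Divide the second by the first for processing. Show all three, because your SV40 dip raises that quotient by itself.
3. Follow up any gain by confirming reduced read-through, unchanged decay and the same transcription start.
4. Make the deletion, and measure long-isoform/total mRNA with and without forskolin. Your coding-region primers alone would miss an isoform switch, and protein may barely move.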